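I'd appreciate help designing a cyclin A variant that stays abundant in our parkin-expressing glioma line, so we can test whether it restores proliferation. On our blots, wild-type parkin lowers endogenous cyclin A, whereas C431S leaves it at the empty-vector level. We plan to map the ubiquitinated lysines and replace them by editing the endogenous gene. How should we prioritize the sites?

Before choosing lysines, establish that parkin degrades cyclin A. C431S can lose transcriptional repression along with catalysis, so your blots fit either mechanism. If parkin represses the promoter, your edited gene will be repressed too.

First, put an N-terminal nuclear export signal on wild-type parkin. Verify nuclear depletion by microscopy and fractionation. The fusion may express poorly, so bring ordinary parkin down to the same level.

Next, measure cyclin A protein and mRNA with vector, parkin and fusion. This design has not been widely tested, so confirm that the fusion loses any mRNA repression while still lowering another target, such as cyclin B.

Then calculate the retained protein effect, (vector − fusion)/(vector − parkin).

If it is near zero and mRNA recovers, test promoter occupancy and attempt your rescue with cyclin A under an unrelated promoter. Check half-life too, since export would hide nuclear degradation.

If it approaches or exceeds one, confirm binding and ubiquitination, then map lysines. Intermediate values could reflect incomplete export or dual control. Whenever parkin also lowers the transcript, lysine edits alone may not suffice.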